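A peptide engineer would assume that tags accepted by one ring-forming enzyme will suit the next. Yet a FLAG-tagged peptide that one enzyme cyclises can go uncyclised by another, ProcM, possibly because FLAG is densely charged. Swapping in the more neutral HA tag restores ring formation. The general point is that a handle added for detection can also affect the reaction being measured.

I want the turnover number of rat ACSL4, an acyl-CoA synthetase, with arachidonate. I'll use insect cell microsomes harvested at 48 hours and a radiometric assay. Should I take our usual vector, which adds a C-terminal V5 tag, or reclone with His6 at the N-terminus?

Our vector puts foreign residues beside working machinery, where they could disturb native contacts. V5 corresponds to FLAG, and I would again blame the enzyme for the tag's doing. Here, though, the tag rides on the catalyst, whose C-terminal domain must swing shut, so I'd change its position before its charge.

Human ACSL6 can remain active yet run about tenfold slower with a C-terminal tag than with an N-terminal one, probably through hindered closure. Findings differ between labs, and for ACSL4 this is only a suspicion. I'll reclone with N-terminal His6 and the native stop codon. Then I'll compare both designs with untagged enzyme, expressed separately, subtracting empty-vector rates and normalising with one ACSL4 antibody. I'll accept tagged kinetics, published ones included, only if they match the untagged.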